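Enzyme reporters are fused to bacterial proteins to reveal which are delivered into host cells. Yet some proteins travel efficiently only with the reporter at one particular end. At the other, it possibly masks a signal or upsets folding, despite good expression.

Fluorescent tags are meant to show where proteins live. In budding yeast, the blue tag mTagBFP2 intermittently adds a false surface ring to many internal proteins, and nobody knows why. The cases share a pattern: the choice of label can decide the finding.

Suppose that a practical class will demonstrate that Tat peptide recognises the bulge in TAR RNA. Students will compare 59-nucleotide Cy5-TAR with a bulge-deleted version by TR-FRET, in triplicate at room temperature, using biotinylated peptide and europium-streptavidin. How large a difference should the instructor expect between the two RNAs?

Again a single labelling scheme speaks for the native molecules, although attachments can remove interactions or add them. Streptavidin detection takes the reporter's place, and its error resembles the yeast ring: signal appears where little belongs. Both RNAs will probably shine, suggesting wrongly that the bulge hardly matters.

Repositioning can rescue a secretion reporter, but biotin gives largely nonspecific Tat-TAR signal on either partner. The tag must be replaced, and the RNA shortened, since full-length TAR also retains signal without its bulge. Use 50 nM each of FLAG-peptide and 31-nucleotide Cy5 hairpin, with 2.5 nM europium anti-FLAG. Adopt this fainter combination after confirming that bulge deletion and unlabelled competitor each lower its signal substantially.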